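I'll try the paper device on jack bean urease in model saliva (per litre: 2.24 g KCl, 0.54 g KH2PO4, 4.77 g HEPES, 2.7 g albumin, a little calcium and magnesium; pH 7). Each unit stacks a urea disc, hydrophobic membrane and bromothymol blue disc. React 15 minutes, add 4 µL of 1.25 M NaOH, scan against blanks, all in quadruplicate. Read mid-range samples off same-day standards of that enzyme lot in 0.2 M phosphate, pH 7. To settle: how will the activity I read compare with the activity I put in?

We have the same enzyme lot and device on both sides, so let's look at what the liquids do. Our standards contain 200 mM phosphate, while the model saliva has about 4 mM phosphate and 20 mM HEPES. Phosphate also inhibits urease: its dihydrogen form competes with urea at the nickel site. At pH 7 the inhibition constant is roughly tens of millimolar, so the standards should be appreciably slowed and the samples barely affected. Abundant urea would narrow that gap.

Next come the paper and the NaOH. Albumin can protect dilute urease from adsorption and inactivation, and only our samples contain it. Phosphate also consumes some of our 5 µmol of hydroxide, but only about 1 µmol for a 10 µL load, so ammonia release should remain adequate.

Pulling the other way, the weakly buffered saliva could turn alkaline and slow the enzyme. That takes roughly 10 mM ammonia or more, and the initial rise keeps us near the optimum.

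We should therefore expect to read more activity than we put in, because the standards give less colour per unit of enzyme. The factor needs side-by-side curves, and the fix is to prepare standards and blanks in model saliva.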